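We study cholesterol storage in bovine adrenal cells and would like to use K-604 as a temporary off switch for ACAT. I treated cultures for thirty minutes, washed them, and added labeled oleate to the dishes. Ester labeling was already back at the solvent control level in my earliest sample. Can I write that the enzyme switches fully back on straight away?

That claim could mistake partly inhibited enzyme for fully recovered enzyme. Cholesterol accumulates around blocked ACAT within minutes and inflates labeling after washout.

Repeat the time course, lyse in 2.5% CHAPS with 1 M KCl, and dilute 10 µL into 100 µL phosphatidylcholine–taurocholate micelles containing 1.8 mM cholesterol. This excess gives all samples equal substrate. Measure ester formation from labeled oleoyl-CoA for ten minutes at 37°C, per milligram of protein. Confirm that unwashed cells still show inhibition after this preparation, and claim recovery only when activity matches identically washed, time-matched controls.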